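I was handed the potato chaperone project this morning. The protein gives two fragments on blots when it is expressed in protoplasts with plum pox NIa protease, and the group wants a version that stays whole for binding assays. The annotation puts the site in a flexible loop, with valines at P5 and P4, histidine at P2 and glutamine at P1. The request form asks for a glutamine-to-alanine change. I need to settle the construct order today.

What would that mutant look like to the protease? If I slide the cut one residue upstream, the P5 valine becomes P4, histidine becomes P1, and my new alanine becomes a favorable P1′. Glutamine is not always required, so I could be building a replacement site. I'll change both P2 and P1 to alanine, then rescan two residues each way. The remedy rests on one protein and is unproven for plum pox protease. I'll therefore tag both ends and look for fragments from wild-type, single and double versions, with active and inactive enzyme.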